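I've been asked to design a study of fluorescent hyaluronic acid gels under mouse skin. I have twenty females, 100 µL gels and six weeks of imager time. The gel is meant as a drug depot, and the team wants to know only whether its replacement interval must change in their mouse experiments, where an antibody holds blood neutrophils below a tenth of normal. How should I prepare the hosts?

Antibody depletion is the obvious choice, though it means removing a population without reaching every member. Survivors can keep a process going, so that the population looks irrelevant. With these gels, a few neutrophils still reach the implant and probably supply enough oxidant to degrade it. To identify the responsible cells, I'd need to disable the oxidative burst, and also ablate cells and watch them return.

But that error requires me to turn "no change" into "no role", and the team is asking only about gel lifetime at a low blood count. Any work done by leftover neutrophils belongs in that answer.

So I'll give ten mice depleting antibody and ten an isotype control, confirm that blood counts stay below target, normalize fluorescence to an early baseline and compare half-lives.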